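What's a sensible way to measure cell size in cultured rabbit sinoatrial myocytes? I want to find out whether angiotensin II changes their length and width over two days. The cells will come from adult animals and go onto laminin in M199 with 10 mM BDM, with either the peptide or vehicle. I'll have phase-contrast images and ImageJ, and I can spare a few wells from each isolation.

Most people would start by outlining the nicest spindles in each well. That can conceal a culture in which most cells have lost their shape. Adult mouse sinoatrial cells in M1018 can shorten and round up despite BDM, while a few go on looking fresh. Findings differ between labs, and the best drug for rabbit cells in M199 isn't established, so put your spare wells toward a check.

Split three isolations among no drug, 10 mM BDM and 20 µM (S)-nitro-blebbistatin. Image wide fields at random positions at plating, at 40 hours and at your endpoint. Work out the spindle percentage as 100 × elongated cells / all cells, rounded ones included. Trace each cell's midline for length, and track cells per field, since detached cells vanish from the percentage.

If BDM holds shape well and is no worse, keep it and confirm that the cells function. If every condition deteriorates, review the isolation, medium and doses. If BDM falls short, (S)-nitro-blebbistatin is the first replacement to try. Run the angiotensin experiment in the best condition, sampling fields the same way.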